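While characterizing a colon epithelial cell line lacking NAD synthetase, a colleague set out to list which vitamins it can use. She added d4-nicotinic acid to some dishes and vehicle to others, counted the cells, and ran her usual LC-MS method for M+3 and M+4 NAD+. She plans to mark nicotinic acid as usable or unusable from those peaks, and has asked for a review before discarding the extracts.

She should keep the extracts and rerun them with M+0 through M+4 calibrated. Where BST1 is plentiful, nicotinic acid riboside can surrender its labeled ring for unlabeled nicotinamide, producing NAD+ that her current channels cannot see.

The verdict belongs to total NAD+ per million cells, calculated as treated mean minus vehicle mean with a confidence interval. An increase carried by M+0 suggests exchange, provided labeled nicotinic acid riboside and unlabeled nicotinamide riboside accumulate as well. Whether this happens in her line is unknown, and removing BST1 would test it.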